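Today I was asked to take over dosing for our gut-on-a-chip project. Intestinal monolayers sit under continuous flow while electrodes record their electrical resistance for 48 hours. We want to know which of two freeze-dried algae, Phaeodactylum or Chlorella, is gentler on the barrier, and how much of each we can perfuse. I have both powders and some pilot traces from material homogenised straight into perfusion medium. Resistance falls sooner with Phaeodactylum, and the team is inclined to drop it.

I can't blame the species yet, because those chips also received everything that dried onto the biomass. Even freshwater Chlorella carries growth-medium residue. Electrodes will register damage from that material just as a viability assay would, and an inline filter won't catch anything dissolved. My chance to remove it comes while the algae are still whole.

So both powders get washed first. The gain in tolerated dose could be anything from modest to hundreds of times or more, which rules out correcting the old traces with a single factor.

I'll stir 1 g gently into isotonic perfusion medium to make 10 mL, spin just hard enough to pellet it, and keep the supernatant. After a second wash in fresh medium, I'll bring it back to 10 mL, bead-homogenise at 4°C and look for breakage under the microscope. Ten minutes at 200 × g should clear beads and coarse debris, whereas harder clearing could cost me lipophilic compounds. Aliquots go to −70°C.

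Parallel channels will get washed or unwashed extract in tenfold steps from 1% to 0.0001% w/v, followed by finer steps near the threshold. My percentage is 100 × starting grams ÷ homogenate millilitres ÷ dilution factor. I need the whole 48 hours, as tolerance over a few hours may not last. Then I'll perfuse at half the washed limit and confirm with a viability stain.

Other channels will get the saved washes at powder-equivalent doses. Damaging washes plus a gentler extract would point to removable material, and a damaging final wash means another round. I'll also compare protein and pigment between fractions, in case I have merely emptied leaky cells.

Normal osmolality wouldn't reassure me, since 0.01% sodium chloride adds only about 3 mOsm/L. Salts are only a suspect, and the evidence is thin. If we later ask about soluble algal products or the whole food, I'll perfuse both fractions.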